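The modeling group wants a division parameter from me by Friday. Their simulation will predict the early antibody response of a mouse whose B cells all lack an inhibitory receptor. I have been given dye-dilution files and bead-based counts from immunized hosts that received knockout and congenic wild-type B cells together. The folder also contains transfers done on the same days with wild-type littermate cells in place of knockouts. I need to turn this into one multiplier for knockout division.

The standard calculation divides knockout division by partner division within each host, which wrongly credits the knockout with any slowing of its partner. Normalizing to the control ratio leaves that error in place. The simulated mouse has no wild-type B cells to take help from, so I could badly overpredict its response.

I will first confirm that both groups shared the reference preparation, allotypes, input ratio, dose and immunization. Next I will extract mean division number separately for knockouts (M), their partners (Rm), littermate cells (W) and their partners (Rw). I will estimate M − W and Rm − Rw with intervals, counting each mouse once per contrast and blocking by experiment.

If M sits near W while Rm drops below Rw, the multiplier belongs near one, however impressive the paired ratio looks. I cannot assume that outcome, because such drops are documented too narrowly to predict for this receptor.

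On Friday I will send M/W with its uncertainty, labeled as measured under competition. I will also request unmixed transfers before anyone trusts it for a fully knockout animal.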